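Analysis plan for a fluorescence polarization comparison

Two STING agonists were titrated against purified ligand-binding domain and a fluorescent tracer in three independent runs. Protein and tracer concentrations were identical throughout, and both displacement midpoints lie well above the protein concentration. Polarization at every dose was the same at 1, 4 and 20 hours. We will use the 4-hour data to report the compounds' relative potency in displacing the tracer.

Dividing midpoints from one endpoint is standard, but it can mislead when a signal accumulates and a slower compound is still gaining apparent potency. Here, polarization reports current tracer binding, and both curves were unchanged from 1 to 20 hours. The measurement is at equilibrium, so the standard calculation applies.

We will calculate IC50_B / IC50_A at 4 hours for each run, average the logarithms, and back-transform the mean and its 95% confidence interval. We will report this single ratio for the binding assay, with no further time points or onset experiments.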